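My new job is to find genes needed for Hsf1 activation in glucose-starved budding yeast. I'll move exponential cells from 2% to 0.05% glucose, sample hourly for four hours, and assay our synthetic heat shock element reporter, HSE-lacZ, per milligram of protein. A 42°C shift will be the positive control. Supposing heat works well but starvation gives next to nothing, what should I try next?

My control would vouch for the readout under a different stimulus from the one I care about. Signals that converge on one factor needn't switch on the same genes, so silence at one output leaves the others an open question.

HSE-lacZ would be my only view of Hsf1. I could spend weeks starving cells harder, then abandon a response that was there all along.

Indeed, this reporter can respond to heat and peroxide yet scarcely to starvation. Tagged Hsp26 and Btn2 can catch starvation while missing peroxide, probably because the pathways prefer different promoters. The evidence is thin and other labs' results are mixed, so I'll test it in our background.

My next move, then, is to tag HSP26 and BTN2 with GFP at their own loci, in separate strains, and blot against actin. I'll repeat the time course beside lacZ, at OD600 0.2-0.8 with transferred mocks. Even a slight reproducible rise will count as a candidate, and lacZ gets no veto. Since native genes also answer to factors such as Msn2, I'll mutate the responding promoter's HSEs before using it to score deletions.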